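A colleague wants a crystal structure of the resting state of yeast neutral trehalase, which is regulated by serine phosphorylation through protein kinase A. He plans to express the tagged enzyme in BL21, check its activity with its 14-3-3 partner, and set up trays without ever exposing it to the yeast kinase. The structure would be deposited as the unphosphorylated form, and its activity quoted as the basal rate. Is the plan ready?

The customary shortcut is to equate bacterial expression with an unmodified product, but omitting the kinase does not guarantee that. The plant ligase SINA2, which lacks a kinase domain, emerges from E. coli with Ser/Thr phosphate that sustains much of its activity in vitro. That phosphate may come from bacterial kinases or from chemical transfer by a reactive metabolite. Should trehalase behave similarly, he could mislabel a partly activated enzyme as resting.

He should reserve some dialyzed protein and give another portion lambda phosphatase for two hours at 30 °C, beside an enzyme-free mock. After removing the phosphatase, he should rephosphorylate part with protein kinase A and ATP, including a kinase-dead control. Equal amounts of each then go into phospho-Ser/Thr blots, tag blots and trehalase assays. Loss and recovery of both signal and activity would show that phosphate contributes to the supposed basal rate.

The trays should wait for this comparison. If phosphatase lowers either measurement against the mock, he should crystallize the dephosphorylated protein.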